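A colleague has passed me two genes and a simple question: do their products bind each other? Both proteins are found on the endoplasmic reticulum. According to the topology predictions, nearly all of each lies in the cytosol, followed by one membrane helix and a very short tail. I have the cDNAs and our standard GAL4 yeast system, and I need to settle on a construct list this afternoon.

Colonies appear when bait and prey bring the GAL4 halves together at nuclear reporters. That tempts me to drop the helices, yet tail-anchored proteins can score selectively with them attached, and can go silent without them if they provide contact or positioning. So whole proteins head my list, with GAL4 at the N-terminus and native stops, each as bait and prey. Beside them go anchor deletions, tested singly and together, plus empty vectors and an unrelated tail-anchored ER control. The precedent is narrow, and only that comparison will tell me what this pair requires.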